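How much of a sample must survive for it to be measured? Often very little. Ubiquitin, a protein tag, can be attached to cysteine by an easily broken bond. Provided that the conjugate is abundant and reducing agents are omitted, enough linkages can withstand boiling and digestion for mass spectrometry to locate the site.

Membrane vesicles also remain detectable after treatment with Tween-20, a detergent meant to disrupt them. An assay for paired surface proteins can even report more of them, probably by counting fragments. In both cases, damage is a poor guide to detectability.

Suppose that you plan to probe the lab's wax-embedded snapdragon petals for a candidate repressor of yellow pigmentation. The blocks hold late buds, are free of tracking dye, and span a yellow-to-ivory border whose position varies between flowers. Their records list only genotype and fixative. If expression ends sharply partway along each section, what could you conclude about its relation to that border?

The comparison depends on a feature that has been through destructive processing, and such features are often dismissed too soon. Like the linkages and vesicle markers, yellow aurone may remain detectable. Treating it as lost would leave you with an expression edge and nothing to compare it with.

Snapdragon colour can survive embedding, by an unknown mechanism, but disappears during dewaxing and hybridization. You can test whether the borders coincide if you record it in time.

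1. Confirm that an unstained trial section shows the border.
2. Photograph every section in wax, with white balance and exposure fixed.
3. Check the images, then dewax and hybridize, including a sense control.
4. Rephotograph the fields and align them by anatomy.
5. Mark both borders independently, treating offsets below the alignment error as unresolved.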